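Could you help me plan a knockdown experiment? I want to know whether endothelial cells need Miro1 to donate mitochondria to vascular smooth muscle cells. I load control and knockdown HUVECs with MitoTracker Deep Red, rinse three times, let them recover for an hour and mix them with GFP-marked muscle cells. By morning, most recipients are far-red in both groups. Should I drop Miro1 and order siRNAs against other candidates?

Keep Miro1 for now, and repeat the comparison with a full day between staining and mixing. An hour after loading, your HUVECs are probably still giving off dye. The muscle cells' own mitochondria take it up, so both groups could look alike even if the knockdown stopped donation entirely.

On the day before co-culture, treat each attached T75 culture with 100 nM Deep Red in 10 mL complete medium for 20 minutes at 37°C. Follow with a thorough PBS rinse and five 10 mL changes of growth medium.

Now make the essential change: add 12 mL dye-free medium and return the flasks to the incubator for 24 hours. Overnight is the minimum, and extra rinses cannot replace the wait. Give both groups identical timing, and schedule transfection so that Miro1 is still depleted during co-culture.

The next day, pour off the medium, rinse with PBS, trypsinize, neutralize and spin. Wash each pellet twice with 10 mL medium, count, and mix with recipients at 1:1.

Every time, put some donors from each group in 0.4 µm inserts above recipients for the whole assay. Your background is the percentage positive there minus the percentage with unstained donors. Testing the last rinse would miss dye released later.

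The evidence for a day's wait covers one dye and few cell types by microscopy, so try 1, 6, 16 and 24 hours on your own instrument. You want negligible background and an unchanged recipient median while the donors stay bright, bearing in mind that division dilutes their label.

Finally, dye may still pass through contacts. Look for separate, moving labeled mitochondria by confocal stacks and time-lapse imaging, and distrust an evenly lit network. Confirm the comparison with mitochondrially targeted mCherry before deciding about Miro1.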